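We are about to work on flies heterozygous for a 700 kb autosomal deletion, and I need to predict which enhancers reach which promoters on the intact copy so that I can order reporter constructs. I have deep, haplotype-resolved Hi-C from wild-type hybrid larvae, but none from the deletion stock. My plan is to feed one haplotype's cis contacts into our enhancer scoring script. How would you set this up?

Your wild-type contacts were captured while each chromosome lay alongside its homolog. Phasing identifies the copy that a read came from, but that copy still had the shape of a paired fibre. Keeping only cis reads gives a steeper decay, whereas simulations that actually remove pairing give a shallower one, apparently because the lone fibre bends more freely. Your script could therefore underrate distant enhancers.

Build a semiflexible polymer of the interval and generous flanks, with 10 kb beads labelled by chromatin state. Run it first with two intact, tethered homologs. Then remove the interval from one copy, keep the flanks tethered and the labels fixed, and let the chains refold. For each condition, count contacts within 160 nm over a few hundred trajectories, including those between homologs. Multiply your total wild-type contacts by the deletion-to-wild-type ratio at each separation, rescore, and include enhancers that rise in rank.

Shallower decay is untested for short intervals with paired flanks. Check it with coverage-matched Hi-C from the deletion stock before placing a large order.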